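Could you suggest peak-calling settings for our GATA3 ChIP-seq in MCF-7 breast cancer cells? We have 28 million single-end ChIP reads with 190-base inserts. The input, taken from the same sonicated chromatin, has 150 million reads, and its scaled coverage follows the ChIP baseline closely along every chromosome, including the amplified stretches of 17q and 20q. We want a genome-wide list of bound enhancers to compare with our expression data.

The standard approach is to give MACS2 the matched input, and its weakness is that the input then sets the local background. If that library is sparse or patchy and falls below the ChIP's real baseline, noise can be called as binding.

Your input is deep and already tracks the ChIP baseline, so that condition is absent. It also records the extra DNA in the amplified regions, which the caller needs in order to distinguish copy number from enrichment. Go ahead and use it:

`macs2 callpeak -t gata3.bam -c input.bam -g hs --nomodel --extsize 190 -q 0.05 -n gata3`

This sets the fragment length to your measured insert size. Remove blacklisted regions afterward, then make the routine checks that GATA motifs concentrate near summits and that established GATA3 targets are present. When ranking sites, use enrichment over input, because raw read counts would favor the amplicons.

Finally, intersect the peaks with an enhancer annotation for these cells and compare the associated genes with your expression results. Record the settings and the peak count in your methods.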